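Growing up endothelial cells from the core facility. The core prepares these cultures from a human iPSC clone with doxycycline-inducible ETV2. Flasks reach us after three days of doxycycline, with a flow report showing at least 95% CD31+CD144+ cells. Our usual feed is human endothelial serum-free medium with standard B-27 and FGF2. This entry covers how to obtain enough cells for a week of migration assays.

1. **Use the usual feed.** Insulin, which standard B-27 contains, is a concern while ETV2 is converting stem cells. That stage calls for a nearly confluent layer in plain DMEM/F12 with doxycycline alone. These flasks have finished induction and are already highly pure, so insulin is acceptable and unsupplemented medium would only cost cells.

2. **Replate on collagen IV at about 30,000 cells/cm².** The cells will now multiply and need the space.

3. **Supplement the serum-free medium with 2% B-27 and 20 ng/mL FGF2.** This supports expansion while preserving purity. There is no reason to order insulin-free B-27.

4. **Count and restain two days later.** Outcomes with these media differ among laboratories, so confirm that numbers are rising and the double-positive fraction is holding. The culture should show an even cobblestone pattern without colony-like aggregates.

5. **Check function and begin the assays.** Acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α confirm endothelial behavior. Schedule work early, because growth slows by about two weeks after the start of induction.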